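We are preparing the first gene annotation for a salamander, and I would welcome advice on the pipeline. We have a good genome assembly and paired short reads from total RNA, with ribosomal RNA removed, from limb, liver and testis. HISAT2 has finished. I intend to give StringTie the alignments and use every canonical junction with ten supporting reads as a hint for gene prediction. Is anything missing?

Add one stage directly after HISAT2, which is to filter each library with EASTR. Salamander genomes are rich in repeats, and your preparation retains the introns that harbor many of them. A continuous read with a few mismatches may align better in two pieces on neighboring copies. The resulting gap can be canonical and easily collect ten reads, so your gene predictor would accept it as an intron.

EASTR looks for similarity between windows around the two splice sites and uses Bowtie2 to count copies of the matching sequence across your assembly. It also asks whether the 30 bases spanning the junction already exist contiguously. You need no repeat catalog, and real junctions that merely overlap repeats can survive.

Generate both transcripts and hints from the cleaned alignments, and screen any borrowed gene models.

Performance has been judged mostly against existing annotations, which you lack. Assemble with and without filtering, check that conserved genes stay intact, and review tandem families by hand. Record flagged fractions per tissue before claiming tissue-specific isoforms.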